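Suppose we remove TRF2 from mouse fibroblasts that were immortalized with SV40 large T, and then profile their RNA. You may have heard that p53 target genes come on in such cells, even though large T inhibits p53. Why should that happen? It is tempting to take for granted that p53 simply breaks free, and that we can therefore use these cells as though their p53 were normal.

The effect itself is firm: Cdkn1a and the p53 target set rise, and proliferation stops. Activation of p53 by an overwhelming damage signal is the favored account, but these observations do not prove it. Large T might keep p53 mostly blocked while other stress pathways raise the transcripts and fused chromosomes halt growth.

So confirm deletion at about day seven, and compare Cdkn1a, Mdm2 and Gdf15 with undamaged and Cre-only controls by triplicate qPCR. If all three rise, stop calling the line p53-null, and take any key negative result that could hinge on full p53 activity to nonimmortalized cells.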